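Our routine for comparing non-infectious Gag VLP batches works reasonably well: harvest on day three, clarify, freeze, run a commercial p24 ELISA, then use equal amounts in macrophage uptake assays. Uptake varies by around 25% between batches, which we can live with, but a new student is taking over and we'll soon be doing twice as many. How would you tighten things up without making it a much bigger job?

That's reasonable variation for macrophage uptake, so I'd keep the routine and concentrate on making it easy to hand over.

1. Make one large reference batch and freeze single-use aliquots at minus 80 °C. Include it in every ELISA and uptake assay and report uptake relative to it. This is the most useful change, because it separates batch differences from donor and day effects.
2. Write a one-page protocol fixing passage range, seeding density, DNA amount, harvest time and clarification spin. Log harvest viability too, since dying cells release free Gag that inflates p24.
3. Freeze a small ELISA aliquot with each batch, so everything is measured and used after one thaw.
4. Run several batches per ELISA plate, at two dilutions in duplicate, with a fixed lysis time. Repeat any whose corrected values differ by more than about 20%.
5. Keep the uptake dose below saturation, and fix the incubation time and macrophage differentiation day.

Have the student process one batch alongside the current person, which usually reveals the unwritten steps. Then track the reference results in a spreadsheet, overlapping old and new reference stocks before you run out.

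I'd save extra characterization for outliers. If a batch is off by twofold on repeat, check how much of its p24 pellets through sucrose.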